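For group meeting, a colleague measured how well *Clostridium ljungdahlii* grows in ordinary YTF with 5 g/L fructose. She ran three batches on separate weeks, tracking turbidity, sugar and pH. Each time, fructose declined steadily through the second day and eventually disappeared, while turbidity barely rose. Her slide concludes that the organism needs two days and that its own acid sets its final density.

The conclusion is premature. Steady sugar use with little growth should prompt a search for a missing trace nutrient, and in YTF the first suspect is iron. Repeating the recipe simply repeats the shortage. She should divide one starter culture between her usual broth and broth containing 5.6 mg/L iron(II) sulfate heptahydrate, then check whether consumption keeps speeding up until the sugar is spent. She can expect around half again as much biomass or more, in about a day, depending on her ingredient lots. Acid inhibition deserves testing if nutrient additions fail.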